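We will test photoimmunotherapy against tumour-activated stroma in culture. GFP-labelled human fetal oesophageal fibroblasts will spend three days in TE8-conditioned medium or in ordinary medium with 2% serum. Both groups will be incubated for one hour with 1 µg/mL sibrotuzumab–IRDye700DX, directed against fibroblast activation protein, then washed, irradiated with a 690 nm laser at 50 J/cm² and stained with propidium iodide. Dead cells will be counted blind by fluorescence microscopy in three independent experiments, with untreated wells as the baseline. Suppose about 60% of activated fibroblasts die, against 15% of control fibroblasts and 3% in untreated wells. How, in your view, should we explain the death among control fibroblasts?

The extra death among control fibroblasts is most likely on-target photoimmunotherapy of cells that already carry some fibroblast activation protein (FAP). About 3 of the 15 percentage points are background, leaving roughly 12 attributable to treatment, compared with roughly 57 in activated cells.

Fibroblasts in ordinary medium are not equivalent to resting fibroblasts in adult tissue. Fetal origin, growth on stiff plastic and exposure to serum all favour some FAP expression. Killing depends on how much conjugate is bound to the membrane when the light arrives, so a minority of control cells probably bind enough to be lethally damaged. TE8-conditioned medium would raise expression and carry many more over that threshold.

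Because the baseline wells receive neither component, one might ask whether the laser or the conjugate kills cells by itself. Neither is likely to account for 12 points. Cells absorb weakly at 690 nm, as does GFP, and 50 J/cm² at the usual irradiances is generally well tolerated without a photosensitiser. The conjugate is present at only about 7 nM for an hour, IRDye700DX has little toxicity in the dark, and antibody binding to FAP is not itself lethal. Washing also removes most of the free conjugate before irradiation. Both groups receive the same light and conjugate doses, so a general toxic effect would not explain the fourfold difference between them either.

Measuring surface FAP by flow cytometry would test this explanation directly. The control population should show low or patchy staining, with a clear upward shift after conditioning. Blocking with excess unlabelled sibrotuzumab should bring death in both groups towards baseline.

The result supports preferential killing of tumour-activated fibroblasts, with modest killing of controls owing to their basal FAP. That 15% should not be taken as a forecast of damage to normal adult oesophagus, where resting fibroblasts express very little of the target.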